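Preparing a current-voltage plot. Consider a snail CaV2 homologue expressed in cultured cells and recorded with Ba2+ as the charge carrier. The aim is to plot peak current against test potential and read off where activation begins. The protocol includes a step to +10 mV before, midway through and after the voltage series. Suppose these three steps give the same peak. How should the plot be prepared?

A voltage series misleads when responses shrink with repetition. This happens to Trichoplax CaV2 in HEK-293T cells in Ba2+, though not in Ca2+, even with 60 s pauses at -100 mV. There, a 50 ms prepulse to -200 mV before each test step gives a stable current, smaller than the initial one without it.

For the snail channel, the matching reference peaks show that the response held throughout the series. There is no drift to bend the curve and no reason to add a prepulse. Plot the measured peaks against voltage in the ordinary way.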